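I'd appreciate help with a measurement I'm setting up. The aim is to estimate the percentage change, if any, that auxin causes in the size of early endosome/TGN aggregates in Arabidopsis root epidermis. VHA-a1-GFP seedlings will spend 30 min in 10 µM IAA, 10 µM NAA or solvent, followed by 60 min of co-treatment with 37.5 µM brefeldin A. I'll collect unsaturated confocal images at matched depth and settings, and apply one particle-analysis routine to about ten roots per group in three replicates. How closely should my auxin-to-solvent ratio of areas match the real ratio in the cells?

The ratio would mislead if auxin moved VHA-a1-GFP out of the TGN/early endosome. However, VHA-a1 is an integral membrane subunit that resides there and follows those membranes into the core of BFA bodies. There is little reason to expect 90 minutes of auxin to relocate it enough to alter their outlines.

Matched depth, unsaturated images and a common routine mean that proportional sizing errors largely cancel. Optical blur, roughly 0.25 µm, only slightly compresses differences between aggregates a few micrometres across.

Your ratio should therefore match the real area ratio closely, within sampling error. Average by root, and report 100 × (ratio − 1) for each auxin, with uncertainty across replicates.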